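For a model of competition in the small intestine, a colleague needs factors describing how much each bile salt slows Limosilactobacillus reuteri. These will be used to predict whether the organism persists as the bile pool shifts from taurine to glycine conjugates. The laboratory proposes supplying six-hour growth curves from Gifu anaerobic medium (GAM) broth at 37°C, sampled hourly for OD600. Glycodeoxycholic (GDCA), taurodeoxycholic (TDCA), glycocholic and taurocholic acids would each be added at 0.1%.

During exponential growth, blank-corrected OD600 follows ln OD(t) = ln OD(0) + μt. The model's factor is the slope μ with bile divided by the slope without it.

If sampling multiplies each reading by an error e(t), the fitted slope gains the slope of ln e(t). A constant error therefore drops out, but a changing one masquerades as growth or inhibition.

GDCA at 0.1% can create a changing error by gradually turning the GAM culture solid. Its sign is unknown, so the prediction for a glycine-rich pool could be wrong in either direction.

It follows that GDCA should be run at 0.05%. A shared deoxycholate core does not impose that limit on TDCA, which works at 0.1% along with the other two. To separate conjugation from dose, also measure every salt at about 1 mM.

The gelling is poorly characterised, so first confirm that inoculated and uninoculated tubes pour and pipette at each of the six hours, lowering concentrations where necessary. Fit only cultures that stayed fluid, and give the modeller each factor with its tested concentration.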